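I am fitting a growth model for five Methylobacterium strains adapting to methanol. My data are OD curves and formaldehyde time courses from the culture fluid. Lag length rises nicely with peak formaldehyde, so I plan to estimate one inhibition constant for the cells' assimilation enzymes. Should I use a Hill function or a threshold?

Neither is justified yet, because those enzymes experience the internal concentration. Losing carbon could lengthen lag and raise external formaldehyde together, giving an excellent fit without any inhibition. Repeat the time courses with dense inocula, around OD600 0.2, including wild type. Run Purpald assays on bead-beaten pellets, then multiply each lysate concentration by resuspension volume over total cell volume. Track survival too. Consider an inhibition term where internal levels are excessive and viability falls. For strains that stay normal on both counts, try a carbon-loss term.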